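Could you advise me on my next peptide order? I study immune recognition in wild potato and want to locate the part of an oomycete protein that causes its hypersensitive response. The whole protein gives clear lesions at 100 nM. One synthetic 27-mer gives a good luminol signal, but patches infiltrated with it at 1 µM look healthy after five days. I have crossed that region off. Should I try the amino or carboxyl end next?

Your 27-mer gives a luminol signal, so the plant perceives the region you crossed off. Such segments can be nonlethal as free peptides yet kill as fusions. That evidence comes from one fungal family, so check it in potato.

Express those exact residues behind His-tagged maltose-binding protein, purify on nickel and leave the carrier attached. Infiltrate at 1 µM alongside free peptide, identically purified carrier and full-length fusion. Score days two to five in three independent experiments. If the short fusion kills and the carrier does not, map lesions with truncated fusions and save peptides for luminol.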